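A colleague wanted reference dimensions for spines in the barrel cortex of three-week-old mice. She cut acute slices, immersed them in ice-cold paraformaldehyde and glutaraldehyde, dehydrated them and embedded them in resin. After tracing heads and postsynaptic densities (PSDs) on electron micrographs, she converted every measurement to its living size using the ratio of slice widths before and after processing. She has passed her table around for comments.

Scaling by the whole slice is the usual first choice, but it can misjudge both structures in this table. With this preparation, heads can have little more than half the volume they retain after high-pressure freezing, while PSDs keep their size. Any factor that restores the heads therefore exaggerates the PSDs.

She should return to the raw tracings and provisionally multiply head diameters by 1.22, head areas by 1.49 and head volumes by 1.81. The PSD columns should stay as traced.

Those values rest on limited evidence, and findings vary between labs, so a reference table deserves its own calibration. She should divide fresh tissue from each mouse between her protocol and prompt high-pressure freezing with freeze-substitution, matching layer, resin and cutting orientation. With about 300 random profiles per condition, she can find the head area multiplier k that minimizes χ² between the distributions. Diameters then scale by √k and volumes by k^1.5. PSD lengths need their own comparison. I would accept the table once the rescaled head distribution follows the frozen one from end to end.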